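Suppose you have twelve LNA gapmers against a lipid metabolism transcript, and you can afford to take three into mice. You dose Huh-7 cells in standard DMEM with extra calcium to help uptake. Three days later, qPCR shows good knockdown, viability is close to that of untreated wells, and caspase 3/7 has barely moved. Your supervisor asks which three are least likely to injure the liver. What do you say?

Repeat the screen with galactose in place of glucose before you choose. Hepatoma cells fed glucose make much of their ATP by glycolysis, so they tolerate the mitochondrial injury that appears to contribute to gapmer toxicity. An oligo that damages mouse liver can therefore look mild. Galactose forces reliance on oxidative phosphorylation, making death and caspase activation much clearer. Your knockdown showed only that the oligos got in and worked.

First, make the medium. For 50 mL, combine 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. That gives 10% serum, 10 mM galactose and 9 mM added calcium. Don't reach for low-glucose DMEM, which still holds about 5.5 mM glucose. Make a matched glucose medium too.

Next, dose a series up to 2–3 µM in both, including known hepatotoxic and tolerated gapmers. Pilot two to five days, and keep the times that best separate those controls. Expect toxicity around 48 hours and cell loss by 72, so distrust an early negative.

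Then subtract background and divide each signal by that of oligo-free cells in the same sugar and calcium, because galactose itself changes growth.

Accept the run only if untreated galactose cells stay healthy and the controls separate. Set thresholds from those controls, and flag concentration-dependent viability loss or caspase activation in galactose, however normal the glucose wells look. Greater toxicity in galactose suggests direct or indirect mitochondrial involvement. Follow up with propidium iodide for death and JC-1 for depolarization.

Finally, the gapmer evidence is thin, so calibrate against compounds with known animal outcomes. Human cells can miss mouse-specific off-targets and immune-mediated injury, and caspase activity in a dish does not prove apoptosis in a liver.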